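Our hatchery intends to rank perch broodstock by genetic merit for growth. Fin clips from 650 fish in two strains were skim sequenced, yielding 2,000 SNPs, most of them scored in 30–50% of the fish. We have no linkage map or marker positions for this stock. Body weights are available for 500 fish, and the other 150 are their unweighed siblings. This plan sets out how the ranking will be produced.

Half or more of the calls are absent at most markers, with no map to support haplotype methods. In these conditions masked-call R² may be almost zero, yet multivariate imputation tends to have its greatest advantage over means, which blur relationships among fish. Weight prediction will therefore decide the method.

We will keep markers up to 70% missing and impute all 650 fish jointly, with weights excluded. Beginning with means and the most complete marker, we will regress each marker's observed calls on the others with a 100-tree random forest and replace its gaps with continuous predictions. Passes will end at ten, or when Σ(new − old)²/Σnew² first increases, in which case the earlier matrix is kept.

This matrix and a mean-filled control will enter GBLUP with the same repeated folds. The one giving higher within-strain correlations with held-out weights will supply the ranking, whatever its call recovery. Support for this approach comes from crops with mostly random gaps, so our own comparison must establish whether perch benefit.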